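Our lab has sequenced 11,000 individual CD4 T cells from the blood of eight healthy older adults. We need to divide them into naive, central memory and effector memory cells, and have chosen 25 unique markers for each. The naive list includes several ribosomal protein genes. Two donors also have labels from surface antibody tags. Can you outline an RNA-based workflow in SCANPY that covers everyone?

Build the workflow on Adjusted Neighborhood Scoring, which compares each marker with genes of nearly equal abundance.

The tempting shortcut is to label by the maximum `score_genes` value. However, that function treats all genes in an expression bin as interchangeable controls. Your ribosomal markers probably sit far above most of their bin, which would inflate the naive score in memory cells too. Other markers may be pulled down. Unique lists still get unequal baselines, and although distinct lineages usually survive this, your three subsets could end up under one name.

First, combine all eight donors' CD4 cells so that everyone shares the same controls. Order the genes by their average log-normalized expression.

Second, choose a control size of 100 and remove any marker among the 50 most expressed genes, because no window can match it. This may thin your naive list. If little remains, add markers or use a smaller window, always excluding the top half-window of genes.

Third, make a copy of the ordering for each signature with its own genes deleted. Compute a moving average of gene means, 100 genes wide. Each marker's controls are the window with the average closest to that marker's mean.

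Fourth, within each cell, subtract the mean of those controls from the marker's value. Average these differences across the signature, and give the cell the name of its best-scoring subset.

Finally, validate. All three scores should center near zero across the dataset, and none should dominate every antibody-defined group. In the two tagged donors, calculate balanced accuracy for your labels and for ten-fold cross-validated logistic regression on the same scores. If regression does far better, the scales still differ. If neither does well, revise the markers.

Because the scores reflect this particular mixture of cells, rescore everyone together if you add donors.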